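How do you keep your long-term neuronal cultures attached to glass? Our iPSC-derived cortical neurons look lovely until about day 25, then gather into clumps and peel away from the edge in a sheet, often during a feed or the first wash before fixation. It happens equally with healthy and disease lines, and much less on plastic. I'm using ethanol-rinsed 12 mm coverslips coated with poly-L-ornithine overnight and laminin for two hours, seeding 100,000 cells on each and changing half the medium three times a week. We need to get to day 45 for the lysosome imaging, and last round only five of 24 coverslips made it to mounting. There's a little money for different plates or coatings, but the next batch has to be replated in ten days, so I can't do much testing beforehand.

I'd move this batch to optical polymer plates, such as ibidi ibiTreat or PhenoPlate, since your neurons already hold better on plastic. The likeliest problem is weak coating adhesion to ethanol-rinsed glass, which gives way as the network tightens. Order now, and check immersion oil compatibility. Keep the overnight poly-L-ornithine, then use 10 to 20 µg/ml laminin overnight without letting it dry.

Density probably contributes, because you are at up to 90,000 cells per cm² and dense networks lift as sheets. Try about 50,000 per cm². Reduce mechanical stress by half-feeding twice weekly, slowly down the wall, and add 1 to 2 µg/ml laminin weekly.

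If you need glass, treat it with 1 M HCl overnight, rinse thoroughly and sterilize. Coat with 0.07% polyethyleneimine in borate buffer for an hour, wash four times with water because free polymer is toxic, dry, then add laminin. With no time for a pilot, put most cells on polymer and a few on these coverslips, keeping some wells at your current density as insurance.

At fixation, skip the first wash. Add an equal volume of warm 8% paraformaldehyde directly to the medium for 15 minutes, then wash by hand without ever emptying the well.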